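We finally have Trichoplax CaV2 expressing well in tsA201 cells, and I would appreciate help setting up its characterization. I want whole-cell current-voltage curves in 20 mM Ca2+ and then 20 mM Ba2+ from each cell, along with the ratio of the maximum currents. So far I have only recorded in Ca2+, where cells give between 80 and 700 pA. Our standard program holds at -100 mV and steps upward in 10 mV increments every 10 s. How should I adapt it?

The essential change is to insert 50 ms at -200 mV immediately before every test step. Without it, this channel's Ba2+ current falls with successive pulses, even if you rest cells for 60 s at -100 mV. Your later steps would read low, probably pulling the curve negative, and your ratio would depend on pulse history.

1. Program a brief baseline at -100 mV, the prepulse, and a direct jump to a 200 ms test step. Cover -50 to +80 mV.
2. Return to -100 mV for 30 s, since ordinary inactivation also recovers slowly. Go faster only if repeated responses hold steady.
3. Pick cells with about 100 pA in Ca2+, which limits voltage error when Ba2+ enlarges the current.
4. Validate with repeated +10 mV steps, with the prepulse on and off in each ion. It should stabilize Ba2+ peaks without altering Ca2+ peaks.
5. Collect both curves with the identical prepulse, then divide the Ba2+ maximum by the Ca2+ maximum.

Monitor leak, because -200 mV is hard on seals. These settings work, although the mechanism is unknown and they may not be optimal.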